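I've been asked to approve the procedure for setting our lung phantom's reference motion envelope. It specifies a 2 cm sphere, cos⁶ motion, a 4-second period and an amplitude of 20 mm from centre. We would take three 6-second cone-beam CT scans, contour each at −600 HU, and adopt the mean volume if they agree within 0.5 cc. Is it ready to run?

The obvious worry is missing part of a breath, but a 6-second scan spans a full 4-second cycle. What bothers me more is that the object spends so little of that cycle at one end of its path. Fleeting positions enter few projections and reconstruct too faintly to outline, and repeating the acquisition repeats the omission.

Here the fleeting positions are those towards inhale. All three contours could agree nicely around the exhale position, and I would certify about 5 cc for a sphere that sweeps nearly 17 cc.

I can't fix that with a small correction, because the envelope fails suddenly. For this sphere and waveform, it equals the 4DCT maximum intensity projection (MIP) up to 10 mm amplitude. From 15 mm it sits near 1.2 times the static volume, which at our setting is about a third of the MIP. I'll send the procedure back with two changes. The reference must come from the MIP, checked against the calculated swept volume, and acceptance must require a 60-second scan that agrees with it within 1 cc.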